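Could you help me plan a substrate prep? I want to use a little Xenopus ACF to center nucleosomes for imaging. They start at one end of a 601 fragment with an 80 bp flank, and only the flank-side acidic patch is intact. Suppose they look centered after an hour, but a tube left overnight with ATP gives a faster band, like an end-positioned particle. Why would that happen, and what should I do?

Most people would blame spoilage and start again, but sliding may simply be unfinished. With limiting Drosophila ACF, such nucleosomes center and can take overnight to days to move toward an end. Scarce enzyme prolongs intermediates, though whether that explains your frog enzyme's behavior needs testing.

Run 100 nM ACF on 40 nM nucleosomes with 2 mM ATP as a time course, and repeat your overnight incubation, both with no-ATP and wild-type controls. Continue for days if they disagree, bands keep shifting or enzyme is short. If only asymmetric particles move on, and only with ATP, treat your centered material as an intermediate.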